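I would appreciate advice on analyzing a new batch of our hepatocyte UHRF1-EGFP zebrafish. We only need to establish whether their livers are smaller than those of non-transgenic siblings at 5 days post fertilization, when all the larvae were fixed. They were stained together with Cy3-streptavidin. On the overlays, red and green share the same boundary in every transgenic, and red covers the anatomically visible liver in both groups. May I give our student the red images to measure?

Your only time point is day 5, and the stain covers the entire liver in both groups at that age. The red images are therefore suitable for every fish.

Age matters with this genotype because streptavidin staining, which depends on biotin within hepatocytes, disappears from UHRF1-overexpressing livers by day 7. Siblings keep theirs, so a later comparison in red would overstate the size difference. Such an experiment calls for EGFP outlines in transgenics and Cy3 outlines in siblings, once the two labels have been shown to match in younger transgenics. Your larvae were fixed before that loss, as the overlays confirm.

Give the student coded Cy3 files with the scale calibrated. Have them check that each larva lies squarely on its side, then follow the edge of the left lobe without including intestine or yolk. After decoding, plot the individual values and estimate the transgenic-to-sibling ratio with its confidence interval, allowing for clutch if you used several. Describe the outcome as projected left-lobe area at day 5, measured by streptavidin in both groups.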